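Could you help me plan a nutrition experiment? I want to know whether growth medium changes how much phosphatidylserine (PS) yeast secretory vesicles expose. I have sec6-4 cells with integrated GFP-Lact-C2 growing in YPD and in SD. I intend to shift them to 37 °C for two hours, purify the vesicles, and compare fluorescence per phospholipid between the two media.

Add a PS-free sec6-4 cho1Δ strain carrying your probe in each medium, and supplement every flask with 1 mM ethanolamine. Medium alters the fluorescence that vesicles carry regardless of PS, so your direct comparison could mistake background for biology. In SD this may be two-thirds of the signal, and much less in YPD, though those levels need confirming in your hands. Using fluorescence per phospholipid, calculate parent minus cho1Δ within each medium, then compare those differences across independent preparations. This presumes that paired strains share a background and that both media give the same linear response.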